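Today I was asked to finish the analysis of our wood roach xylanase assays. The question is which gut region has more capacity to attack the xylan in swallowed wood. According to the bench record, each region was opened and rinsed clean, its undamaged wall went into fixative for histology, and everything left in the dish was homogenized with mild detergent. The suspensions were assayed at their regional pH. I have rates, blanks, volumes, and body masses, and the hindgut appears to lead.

Before accepting that ranking, I should think about what was in the tubes. These comparisons can go wrong when tissue is ground up with the food. Enzymes held in the midgut epithelium then count toward the total, although they probably never meet wood enclosed by the peritrophic membrane.

Our walls went into fixative before anything was homogenized, so that source of inflation is absent. The wood particles stayed in the suspensions, so their attached enzymes were retained as well. I can analyze these numbers as they stand, with no tissue correction or new dissections.

I will subtract the blanks, multiply each rate by total suspension volume over assayed volume, and divide by the body mass that supplied the sample. Where the hindgut was collected in two parts, I will add them for the comparison and also show each alone. Midgut and hindgut will be paired within replicates.

If the lead holds across replicates, I will report greater luminal xylanase capacity in the hindgut. I will keep the word "capacity," since actual digestion also depends on retention time.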